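A protein that has not reached its site of action looks inactive, however abundant it is. Consider CALHM6, a channel in macrophages. Removing calcium opens a related channel, but releases no detectable ATP through this one, even when it is strongly expressed. It probably remains within the cell until immune activation brings it to the surface. Amount and availability are separate questions.

Exercise.

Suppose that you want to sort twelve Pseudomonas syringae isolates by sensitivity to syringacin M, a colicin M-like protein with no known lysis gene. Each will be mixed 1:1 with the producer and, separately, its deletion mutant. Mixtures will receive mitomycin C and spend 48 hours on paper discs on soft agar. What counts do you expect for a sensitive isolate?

Solution. This design likewise secures only the amount. As the channel must reach the surface, the bacteriocin must leave its maker, and it probably does not. Expect similar counts with producer and mutant, so that sensitive isolates are misfiled as resistant.

Mitomycin C raises transcription, but it is drying that is known to free this protein. Grow the mixtures for 16 hours at 28°C, dry the discs for 4 hours over saturated MgCl₂, and regrow them unrinsed on fresh plates with a 1 mM CaCl₂ overlay until hour 48. The evidence covers one pairing, so include a known sensitive strain. Then calculate log10(count with mutant / count with producer), which should be positive for sensitive isolates.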